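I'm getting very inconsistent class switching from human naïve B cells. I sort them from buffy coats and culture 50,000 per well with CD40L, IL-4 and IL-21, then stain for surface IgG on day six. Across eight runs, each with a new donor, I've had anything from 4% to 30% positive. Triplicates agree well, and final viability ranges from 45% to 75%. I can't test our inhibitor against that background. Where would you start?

I'd start by separating donor variation from run variation, because each run currently changes both. Donor differences are my best bet, but the viability spread suggests handling contributes too. Freeze PBMCs from three or four donors, then sort and culture them side by side on two or three occasions. Consistent differences between donors point to biology, while everyone shifting together points to reagents or technique.

Alongside that, I'd tighten these, in order:

- Buffy coat age and sort stress affect survival. Plot your eight results against viability and time since donation, then standardise that delay, use a 100 µm nozzle and collect into serum-rich medium.
- CD40L potency varies with lot and storage. Use single lots of it, serum and cytokines, with single-use aliquots. Titrate CD40L to its plateau, starting with IL-4 at 10 to 20 ng/mL and IL-21 at 50 ng/mL.
- A few memory cells can outgrow the naïve ones. Sort IgD+ CD27− IgG− IgA− cells and check purity on day zero. That check misses unswitched memory cells lacking CD27. Their share is uncertain but probably small in healthy donors, so check freshly sorted cells for V gene mutations only if consistently high responders remain unexplained.
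- Surface staining can undercount switching, because IL-21 drives plasmablasts, which lose surface IgG. Stain intracellular IgG too, with CD38, CD27 and a fixable viability dye.

You can probably test the inhibitor sooner than you think. Your triplicates agree, so each donor can serve as their own control. Run vehicle and a dose range on the same plate with matched DMSO, ideally 0.1% or less, and analyse paired log-transformed values with donor as the replicate. Six to eight donors is a reasonable start.

Include CellTrace Violet and counting beads in that experiment. Switching is linked to division, so a compound that merely slows growth will look like a switching inhibitor unless you compare IgG within each division.

If low responders still leave too little room to measure inhibition, prescreen banked donors and use those reliably above about 10%, setting that threshold before you see any inhibitor data. Save the supernatants too, as an IgG ELISA gives you a useful second readout.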